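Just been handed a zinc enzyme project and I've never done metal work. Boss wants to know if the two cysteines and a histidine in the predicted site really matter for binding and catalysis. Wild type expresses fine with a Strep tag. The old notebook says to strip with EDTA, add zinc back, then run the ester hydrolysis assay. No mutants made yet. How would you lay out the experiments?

I'd make three single alanine mutants and measure zinc content and activity as purified, before any stripping. Adding zinc back can refill a weakened site and hide the defect you're looking for.

1. Make the singles plus a triple mutant as your nonbinding control. Purify them alongside wild type and an empty-vector prep, which reveals host esterases. Check your Strep buffers, since standard recipes often contain EDTA.

2. Desalt into Chelex-treated HEPES with 150 mM NaCl and 0.2 mM TCEP. Use plasticware and avoid DTT, which binds zinc.

3. Measure zinc per protein by ICP-MS, including a buffer blank. A colorimetric PAR assay on denatured protein is the cheaper alternative.

4. Measure initial rates without added zinc on three independent preps, subtracting spontaneous ester hydrolysis.

5. Check folding by circular dichroism or thermal shift, plus gel filtration.

6. Strip with 5 to 10 mM EDTA overnight in the cold, desalt thoroughly, and confirm zinc removal. Add back 0 to 10 equivalents, with matching enzyme-free blanks. Establish this with wild type first, as excess zinc can inhibit.

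Low zinc and low activity in a folded mutant support a ligand role, particularly if extra zinc restores activity. Normal zinc with low activity suggests a catalytic role or altered coordination. If you need affinities, use competition with a zinc indicator.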